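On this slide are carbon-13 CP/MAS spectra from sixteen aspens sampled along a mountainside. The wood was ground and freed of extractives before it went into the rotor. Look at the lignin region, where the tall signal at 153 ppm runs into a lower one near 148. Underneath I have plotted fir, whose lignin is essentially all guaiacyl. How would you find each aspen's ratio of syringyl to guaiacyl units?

You might scale the fir and subtract it. But fir has its own shoulder at 153, which probably takes real syringyl signal away. Your trees stay roughly in order, while their ratios fall by about half and bunch together.

Instead, fit a typical aspen with syringyl at 153, guaiacyl at 148.5 and 146.5, and whatever overlaps them. Freeze the positions, widths and shapes, so that only amplitudes change from tree to tree. Divide the syringyl area by the summed guaiacyl areas. Not every lab finds the same, so test a few trees against HSQC.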